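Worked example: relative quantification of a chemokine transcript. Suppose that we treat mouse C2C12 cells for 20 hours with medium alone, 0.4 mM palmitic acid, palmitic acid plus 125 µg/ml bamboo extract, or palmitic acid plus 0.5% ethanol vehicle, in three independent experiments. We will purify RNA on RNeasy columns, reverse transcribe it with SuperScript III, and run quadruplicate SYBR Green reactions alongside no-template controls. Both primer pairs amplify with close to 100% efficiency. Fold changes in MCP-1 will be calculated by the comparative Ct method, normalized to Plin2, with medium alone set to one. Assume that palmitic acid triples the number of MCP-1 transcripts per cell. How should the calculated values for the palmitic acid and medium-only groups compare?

Let's write down what comparative Ct actually returns, which is the fold change in MCP-1 divided by the fold change in the reference. The method was built around transcripts that stay constant under treatment, so we need Plin2 to be indifferent to palmitate.

Plin2, however, encodes perilipin 2, a lipid-droplet coat protein. Fatty acids induce its transcription through PPARs, including in muscle cells, and 20 hours at 0.4 mM gives ample opportunity. A 1.5-fold rise would already shrink our answer from three to two, and a threefold rise would erase it. As a rough estimate, we should expect two- to severalfold induction, which is as large as the effect we want. Good primer efficiencies, tight quadruplicates and clean no-template controls would not reveal this.

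With medium alone set to one, the palmitate group will therefore read well below three, probably near one and possibly lower. MCP-1 crosses threshold about 1.6 cycles earlier, but Plin2 moves earlier too, so we would wrongly infer little induction or even suppression. We should compare raw Plin2 Ct values at equal RNA input, then normalize to two or three references, such as Gusb, Tbp and Rplp0, after confirming their stability across all four treatments. That should recover the threefold rise.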